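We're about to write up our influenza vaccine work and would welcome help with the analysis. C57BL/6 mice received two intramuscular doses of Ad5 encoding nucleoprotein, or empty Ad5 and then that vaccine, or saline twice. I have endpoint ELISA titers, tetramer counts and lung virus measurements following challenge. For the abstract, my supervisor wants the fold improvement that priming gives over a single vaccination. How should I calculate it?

You need one more arm to get that number: saline followed by vaccine. Your singly vaccinated mice had already encountered Ad5, which commonly dampens or extinguishes both antibody and CD8 responses to its insert and can cost protection. Just one encounter can impair CD8 cells. Dividing by that group will probably make priming look better than it is.

1. Rerun the three existing arms alongside the new one on the same schedule, keeping saline/saline as the challenge baseline.
2. Calculate fold improvement as 10^(two-dose mean − saline/vaccine mean), using log10 titers. Put this in the abstract.
3. Label your present comparison, two doses versus empty/vaccine, as the antigen-specific component.
4. Compare empty/vaccine with saline/vaccine for ELISA, tetramers and lung virus in turn, using confidence intervals and two-sided tests.
5. Assay anti-Ad5 antibodies to show that the first injection took. If two arms both have undetectable virus, don't call them equivalent.

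Suppression isn't found in every lab, so rely on step 4 to check yours. Antibodies are sometimes enhanced, notably against capsid fiber epitopes and, through an unknown mechanism, Friend virus antigens.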